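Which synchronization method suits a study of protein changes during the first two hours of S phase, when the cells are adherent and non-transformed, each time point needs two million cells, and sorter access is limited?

I'd use a palbociclib arrest and release. It works well in Rb-proficient lines such as RPE-1, scales without sorting, and avoids the stalled forks caused by thymidine, aphidicolin or hydroxyurea.

1. Titrate from about 100 nM to 1 µM and choose the lowest dose that leaves almost no EdU-positive cells. For RPE-1, 150 to 200 nM is typical.
2. Seed about 1.5 to 2 million cells per 15 cm dish, with one dish per time point plus spares.
3. Treat the next day for no more than 24 hours, since longer arrests cause overgrowth and replication problems.
4. Wash three times with warm medium and release.
5. Run a pilot with 15 minute EdU pulses hourly from 2 to 10 hours. Entry often begins around 4 to 6 hours.
6. Harvest every 30 to 60 minutes across that window, including arrested and late G1 samples, with a parallel EdU well for each.

Entry will spread over a few hours, blurring rapid changes. If you need sharper timing, release into aphidicolin and then wash it out, monitoring phospho-CHK1 for replication stress. For primary fibroblasts, contact inhibition followed by replating is a good drug-free alternative, though it adds changes from leaving quiescence.

Confirm key hits in untreated cells by immunofluorescence, identifying early S as EdU-positive with near-2N DNA.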